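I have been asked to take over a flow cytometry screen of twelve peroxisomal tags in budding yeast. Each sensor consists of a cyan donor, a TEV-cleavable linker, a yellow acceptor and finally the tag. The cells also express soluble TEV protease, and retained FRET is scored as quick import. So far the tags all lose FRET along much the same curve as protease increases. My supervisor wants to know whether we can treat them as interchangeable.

The sensor enters peroxisomes folded, and the protease is free to bind it on the way. It probably gets carried in and cuts there too. Whole-cell FRET, like a blot, counts cuts wherever they occur, so these curves might hide even a tenfold spread in import before cleavage.

I need the donor's location. Once separated from the tag in the cytosol it cannot enter, whereas donor released inside stays inside.

I will keep sensor expression constant and image by confocal microscopy, without protease and across a hundredfold range. Directly excited yellow will mark peroxisomes, and cyan should be punctate without protease. At one shared level with measurable cyan in both compartments, I will record the mask and bleach the acceptor to remove donor quenching. Background-corrected mean cyan in puncta divided by that in cytosol gives B. Then I will rank tags by f = Bv/(Bv + 1 − v), taking the peroxisomal volume fraction v as roughly 0.0085.

These fractions are approximate and protease entry is unproven, so I will check that high-f tags on VioE give less pigment with VioA and VioB left cytosolic.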